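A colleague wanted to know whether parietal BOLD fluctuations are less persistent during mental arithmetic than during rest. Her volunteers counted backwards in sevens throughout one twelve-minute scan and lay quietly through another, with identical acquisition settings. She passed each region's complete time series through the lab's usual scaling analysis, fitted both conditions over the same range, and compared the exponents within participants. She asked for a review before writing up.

A hasty review demanding a chopped and shuffled resting baseline would create a mismatch here. That baseline is needed when brief task phases are cut out and joined, which tends to raise their exponent towards that of segmented rest. Her arithmetic filled one continuous scan, and she analysed it whole, just as she did rest. There are no joins to account for.

Her comparison is therefore appropriate. She should confirm that log fluctuation against log window size is straight over the shared range, then report the paired differences in slope for each region.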